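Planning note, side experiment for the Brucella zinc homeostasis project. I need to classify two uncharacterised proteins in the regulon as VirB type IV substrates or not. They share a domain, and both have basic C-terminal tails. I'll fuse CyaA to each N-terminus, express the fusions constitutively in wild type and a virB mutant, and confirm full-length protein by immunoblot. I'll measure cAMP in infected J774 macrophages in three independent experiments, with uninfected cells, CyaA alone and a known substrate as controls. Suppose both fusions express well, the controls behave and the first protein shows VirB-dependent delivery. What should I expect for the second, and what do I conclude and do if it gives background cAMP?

Your first result makes the second protein a better candidate, but only modestly. The shared domain may reflect a common function unrelated to export, and co-regulation by zinc says little about secretion. A basic C-terminal tail fits the signal used by some type IV substrates, but plenty of proteins that stay in the bacterium have one too. You shouldn't be surprised by either outcome.

If the second gives background cAMP, several explanations are already covered. The immunoblot argues against poor expression or degradation, constitutive expression removes dependence on zinc regulation, and your two positives show that infection, VirB and the cAMP assay all work. Three experiments make a chance failure unlikely.

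Calling it a non-substrate would still require the fusion to be exported as the native protein is, and that depends on the tail being the whole signal. Your first protein doesn't establish this, even for itself, because you haven't deleted its tail. As I recall, some Brucella effectors need their N-terminal region for delivery, and results can vary with the reporter and its position. If your second protein needs a free N-terminus to reach the membrane or bind an export partner, placing roughly 400 residues of CyaA ahead of it could block that step. You would see abundant full-length protein, perfect controls and no cAMP from a true substrate. Repeating the same construct would only reproduce the error.

So record a background result as no detectable translocation of this fusion, and leave the protein unclassified. Because classification is your aim, make one more construct with CyaA at the C-terminus and test it in both strains. VirB-dependent cAMP would identify a substrate. If that is also negative, stop there and report no evidence of delivery in J774 cells in either orientation, accepting some remaining risk of a missed substrate, since the second fusion blocks the tail.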